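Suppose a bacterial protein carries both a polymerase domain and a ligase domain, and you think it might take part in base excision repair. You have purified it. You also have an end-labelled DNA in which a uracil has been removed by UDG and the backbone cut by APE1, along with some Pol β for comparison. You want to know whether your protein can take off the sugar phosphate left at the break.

Most of us would begin by leaving out metal and nucleotides, since lyase chemistry needs neither. Pol β would work, and we would trust a blank result from our protein. Yet that DNA has a one-nucleotide gap, and Bacillus subtilis LigD detectably removes the sugar only after the gap is filled. By preventing synthesis, we may have hidden the activity.

So offer two routes. On the gapped DNA, supply about 0.6 mM MnCl₂ without excess EDTA, and compare no nucleotide with 10 µM templated dNTP or NTP. Separately, assemble a fully paired nick whose 3′-labelled downstream strand carries an extra, unpaired, 5′-phosphorylated deoxyuridine. Treat that with UDG alone and assay without nucleotides, with and without manganese.

Stabilise with 100 mM fresh borohydride on ice and run a 20% denaturing gel. Add up the 5′-phosphate, adenylated and sealed products, divide by that sum plus remaining substrate, and correct against enzyme-free lanes.

The evidence for this requirement comes from endpoint gels on a single enzyme. Let the two substrates tell you whether yours shares it.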